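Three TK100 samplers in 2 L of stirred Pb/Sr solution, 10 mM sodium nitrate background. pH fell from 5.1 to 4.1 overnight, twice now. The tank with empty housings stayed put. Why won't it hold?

The likeliest cause is the resin itself. TK100 contains an acidic cation exchanger, HDEHP, alongside the crown ether, and it releases protons as it takes up cations, including your background sodium. Your solution has almost no buffering, so that drop takes only about 0.14 mmol of acid, or roughly 50 µmol per sampler.

The other candidate is acid left in the binding layers or gels after cleaning. The steady tank with empty housings makes carbon dioxide, the plastic and electrode drift unlikely.

For the next run, I would do the following.

1. Rinse a spare binding disc in ultrapure water until the washings stop turning acidic, then move it into 20 mL of 10 mM sodium nitrate. A fresh pH drop within an hour or two points to ion exchange, whereas acid that simply washes out was carryover. Soak a diffusive gel separately to check that too.

2. Condition the binding discs in clean 10 to 100 mM sodium nitrate, changing it until the pH stays near your target, and finish in 10 mM. This deals with both causes, though it may take a few days. Keep some conditioned discs as blanks, since the salt can bring in Sr and Pb.

3. Buffer the tank with about 5 mM MES, adjusted with sodium hydroxide to pH 5.5 to 6. MES barely binds either metal, whereas acetate and citrate complex Pb and phosphate precipitates it.

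4. Let the tank equilibrate overnight before adding the samplers, then measure pH and dissolved metals at the start, middle and end.

If you must stay at pH 5.1, where MES is weak, or avoid buffer altogether, use conditioned discs in 10 L or more and correct the pH with dilute sodium hydroxide.

Treat the two existing runs as provisional, especially for Sr, which is held less strongly. Also recheck uptake and elution recovery after conditioning, since you will have changed the form of the resin.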